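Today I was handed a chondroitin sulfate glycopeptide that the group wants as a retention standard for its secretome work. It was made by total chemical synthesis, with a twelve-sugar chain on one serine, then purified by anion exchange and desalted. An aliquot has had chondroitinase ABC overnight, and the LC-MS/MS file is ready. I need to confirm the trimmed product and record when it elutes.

A rushed hexasaccharide search could miss the main product if this were an anion-exchange fraction of conditioned medium, where accompanying nucleic acids can stall the lyase at octasaccharides. But this material came from chemical synthesis, so there was no DNA or RNA for the column to collect. I need neither nuclease nor an expanded search. I will extract the peptide mass plus 993.2809 Da, adding 79.9568 Da for each sulfate expected on the remnant, confirm the assignment from its fragments, and write down the retention time.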